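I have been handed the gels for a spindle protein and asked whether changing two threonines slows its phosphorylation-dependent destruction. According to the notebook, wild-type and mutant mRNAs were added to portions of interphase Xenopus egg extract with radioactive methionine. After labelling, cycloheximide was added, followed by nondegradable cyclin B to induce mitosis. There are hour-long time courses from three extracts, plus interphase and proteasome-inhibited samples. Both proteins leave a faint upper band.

That upper band makes me ask where the protein was made. With a reticulocyte translation, I would worry that lysate kinases had phosphorylated it beforehand, helping it reach a hyperphosphorylated form that resists destruction. I would then want a portion treated with alkaline phosphatase beads and desalted, to compare with untreated material.

But these mRNAs were translated in the egg extract itself. No reticulocyte lysate was involved, and any phosphates came from the system we set out to study. I can analyse the gels as they are.

I will draw a box around all forms of the protein in each lane, including the upper band, and subtract background. Following only the bottom band would confuse a mobility shift with loss. I will divide each total by its time-zero value and compare both decay rate and final level, pairing mutant with wild type within each extract.

Then I will check that the loss depends on mitosis and the proteasome. If the mutant is consistently slower in all three extracts, I will report that the substitutions stabilise it in this assay.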